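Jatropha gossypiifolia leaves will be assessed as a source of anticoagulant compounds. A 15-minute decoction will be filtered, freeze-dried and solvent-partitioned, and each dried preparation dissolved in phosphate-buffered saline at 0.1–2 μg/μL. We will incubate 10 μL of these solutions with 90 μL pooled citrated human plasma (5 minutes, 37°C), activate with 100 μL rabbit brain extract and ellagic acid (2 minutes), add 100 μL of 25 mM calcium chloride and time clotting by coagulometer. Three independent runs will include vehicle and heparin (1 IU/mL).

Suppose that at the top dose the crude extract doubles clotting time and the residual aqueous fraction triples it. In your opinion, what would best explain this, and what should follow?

The obvious reading is that the leaves contain water-soluble anticoagulant material, enriched in the residual aqueous fraction. With rabbit brain extract supplying phospholipid and ellagic acid providing contact activation, this is an activated partial thromboplastin time, so prolongation points to interference with the intrinsic or common pathway. A larger effect at the same mass fits the removal of less active material by the organic solvents.

What could undo that reading is simple calcium binding, since leaf decoctions can contain oxalate, citrate and other organic acids. However, the top dose puts only 20 μg of material into a cuvette that receives 2.5 μmol of calcium. Even pure oxalic acid would bind only about 0.2 μmol, less than a tenth of that added. Allowing for the citrate already in the plasma, free calcium would remain in the millimolar range, ample for clotting, so chelation cannot plausibly double or triple the time. So little extract is also unlikely to shift the pH or ionic strength of buffered plasma appreciably, and the vehicle control accounts for dilution.

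The next step is to fractionate the aqueous material further, following activity per unit mass with full dose-response curves. Polyphenols and acidic polysaccharides are reasonable candidates, and polyphenol adsorption, ethanol precipitation and size separation would help distinguish them. Prothrombin time, thrombin time, and thrombin and factor Xa assays with and without antithrombin would locate the affected step. Whether the material is absorbed and active in an animal is a later question.

The straightforward reading holds. The result is best explained by polar constituents that survive boiling and inhibit plasma coagulation in vitro, and the residual aqueous fraction is the right one to pursue.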